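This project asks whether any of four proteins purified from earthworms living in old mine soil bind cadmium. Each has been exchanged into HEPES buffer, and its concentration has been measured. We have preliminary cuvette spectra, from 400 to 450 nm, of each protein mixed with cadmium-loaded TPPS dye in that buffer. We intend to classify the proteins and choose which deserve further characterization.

These spectra arise from two possible events. A protein takes cadmium from TPPS, moving the band from 432 to 414 nm, and it may then bind the vacated dye, pushing the band back toward 432 nm. The second event can conceal the first. Preliminary scans lacking a 414 nm peak will therefore be classed as inconclusive.

Classification will rest on new scans containing 0.1% SDS to suppress dye binding. Mixtures will also contain 50 mM HEPES–NaOH (pH 8.0), 2 µM TPPS, 6 µM cadmium sulfate and 0.05 mg/mL protein, with SDS and protein added after the complex forms.

These conditions are not widely validated, so each protein must pass two checks in SDS. Cadmium-free dye must remain at 414 nm in its presence, and adding EDTA to its assay mixture must reveal that peak. Lysozyme at 0.1 mg/mL will be the negative control.

A hit requires both increased 414 nm and decreased 432 nm absorbance against the protein-free blank. Because SDS may disturb folding, hits and important negatives will undergo isothermal titration calorimetry without dye or detergent.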